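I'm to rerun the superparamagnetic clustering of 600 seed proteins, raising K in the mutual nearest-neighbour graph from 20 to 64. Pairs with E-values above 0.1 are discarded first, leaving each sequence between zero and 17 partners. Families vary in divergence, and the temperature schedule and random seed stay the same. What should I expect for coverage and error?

At first sight this is the sort of across-the-board loosening that unsettles results already obtained. A much larger K can put most of its added errors among previously clustered proteins, probably by linking across family borders, even as newcomers land correctly. That is the reason for raising K gradually and freezing assignments.

But the damage requires new edges. No sequence here has more than 17 eligible partners, so K=20 already includes every surviving pair, in both directions. K=64 builds exactly the same graph.

I therefore expect unchanged coverage and error. There is nothing for staging to protect against, so I'll do one ordinary run at K=64 and score it as usual.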